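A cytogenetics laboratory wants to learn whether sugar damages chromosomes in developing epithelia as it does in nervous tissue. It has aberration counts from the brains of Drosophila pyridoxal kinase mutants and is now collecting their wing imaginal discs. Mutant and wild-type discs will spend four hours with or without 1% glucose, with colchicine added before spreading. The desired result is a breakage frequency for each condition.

Breakage frequency is 100 × aberrations / metaphases. Scorable metaphases accumulate when colchicine removes spindles. If M cells are mitotic and a fraction r retain spindles, only M(1 − r) are spindle-free.

Equal treatment gives equal arrest only if r is equal. In mutant brains exposed to 1% glucose, r is about 0.4, whereas controls lose their spindles. Halving r raises the spindle-free pool from about 0.6M to 0.8M. This concerns available cells and supplies no correction factor for breakage.

A useful additive must therefore lower r while preserving aberrations per cell. Pyridoxal phosphate lowers both, so it belongs in rescue controls. Tyrosine roughly halves r without detectably changing breakage, although evidence is limited to brains carrying one allele.

For discs, first measure r by tubulin immunostaining after colchicine. If spindles persist, try 1.7 mM tyrosine in every group throughout the four hours at 25°C, with 10 µM colchicine for the last 90 minutes. Adopt it if r falls and breakage matches that of glucose-treated mutant discs without tyrosine.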